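Have you ever wondered what a positive qPCR well proves? In one mouse line, a supposedly restricted transgene turns up in several thymic cell types. They may not all make the protein, since the assay also accepts RNA from the noncoding strand. A signal with two possible origins can make something seem more widespread than it is. That brings me to your plan.

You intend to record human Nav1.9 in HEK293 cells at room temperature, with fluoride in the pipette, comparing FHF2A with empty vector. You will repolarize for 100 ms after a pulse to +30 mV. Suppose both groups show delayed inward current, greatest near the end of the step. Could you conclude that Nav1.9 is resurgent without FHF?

"Delayed inward current" is as undiscriminating as that PCR product, and your empty-vector cells would be the doubtful positives. Nav1.9 alone produces a slowly growing, persistent current, probably window current from channels recovering and reopening. You would be claiming resurgence where there is none.

The FHF-mediated kind peaks at about 2 ms and soon decays. Look for an early hump missing from the empty-vector traces, and measure it from around 4 ms, stopping before the slow rise. Add a 1 s repolarization, which the late current should outlast. Then report the two separately, and please don't subtract the late one from the early one.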